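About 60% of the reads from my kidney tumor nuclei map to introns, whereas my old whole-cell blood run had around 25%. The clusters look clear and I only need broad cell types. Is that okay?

Yes, that's normal. Nuclei are rich in unspliced pre-mRNA, so 60% intronic reads is well within the expected range. Whole cells contain much more mature cytoplasmic mRNA, which explains the 25% in your blood run.

Just make sure those reads are being counted. Cell Ranger includes introns by default from version 7, while older versions need the include-introns option or a pre-mRNA reference. In STARsolo, use GeneFull. If you counted only exons, it's worth rerunning from the same FASTQs, since you'll recover many more genes per nucleus.

With clear clusters, you can go ahead and annotate. Useful starting markers are PTPRC for immune cells, CD247 and THEMIS for T cells, CD163 and MRC1 for macrophages, PECAM1 and FLT1 for endothelium, and PDGFRB for pericytes and related stroma. If the tumor is clear cell, CA9 and inferred chromosome 3p loss help separate it from normal proximal tubule. Use several markers per cluster, because some familiar ones from whole-cell blood data will look weaker in nuclei.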